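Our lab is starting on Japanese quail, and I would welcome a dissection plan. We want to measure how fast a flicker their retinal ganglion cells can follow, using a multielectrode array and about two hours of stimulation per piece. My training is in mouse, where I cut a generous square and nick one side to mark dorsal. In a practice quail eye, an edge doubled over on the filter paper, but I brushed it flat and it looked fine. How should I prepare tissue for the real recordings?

Make two changes: cut a rounded piece, and leave out anything that has ever folded, including an edge you have brushed flat. In chick retina, corners and minor injuries can set off spreading depression. This wave of depolarisation moves a few millimetres per minute, so one damaged spot can suppress the whole piece, which you might misread as a failure to follow flicker. Raised magnesium does not reliably stop corners from triggering it.

1. Dissect under infrared in oxygenated, high-magnesium Ringer. Open the eye with few cuts, halve it dorsoventrally and remove the vitreous.
2. Take a full-thickness central dorsal slab about 4 mm square, clear of the pecten, optic disc and area centralis.
3. Put it ganglion-cell-side down on filter paper, and blot the paper briefly from below. Note every place that folds.
4. Peel away sclera, choroid and pigment epithelium, then resubmerge the paper and release the retina.
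5. Cut 2–3 mm from the area that never folded. Go smaller if necessary.
6. Round off all corners before transfer. Replace your dorsal nick with a sketch, and make no relief slits.
7. Carry the piece on a spoon, steadying its edge with forceps. In the chamber, remove the pinched part while keeping the outline smooth.
8. Brush it into position with the ganglion cells down. Wick off the fluid, and add Ringer on top as soon as the tissue meets air.
9. Give it about 30 minutes to attach, and perfuse with normal-magnesium Ringer at 37 °C.

This comes from practical experience with young chicks. It is plausible for quail, but the gain from rounding alone has not been measured. Check that a repeated flash gives steady responses across your array, and look for a moving milky front. Trace any front back to a corner, fold or grip mark, and fix that next time.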